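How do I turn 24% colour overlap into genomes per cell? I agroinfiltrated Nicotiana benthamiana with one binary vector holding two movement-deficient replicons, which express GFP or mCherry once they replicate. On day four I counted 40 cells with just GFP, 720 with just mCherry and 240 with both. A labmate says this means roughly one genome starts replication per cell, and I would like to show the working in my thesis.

Your counts imply about 2.2. Your labmate's figure assumes that the colours found equally often, which sharing a vector does not guarantee. Unequal shares make doubles scarce, so 24% alone gives only a lower bound.

For independent Poisson founders, the fraction of red cells lacking green is exp(−λg), and vice versa. Hence λg = ln(1 + 240/720) = 0.29 and λr = ln(1 + 240/40) = 1.95. Their sum is about 2.2, of which green supplies only 13%. Repeat this for each leaf, and give the share alongside the total.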